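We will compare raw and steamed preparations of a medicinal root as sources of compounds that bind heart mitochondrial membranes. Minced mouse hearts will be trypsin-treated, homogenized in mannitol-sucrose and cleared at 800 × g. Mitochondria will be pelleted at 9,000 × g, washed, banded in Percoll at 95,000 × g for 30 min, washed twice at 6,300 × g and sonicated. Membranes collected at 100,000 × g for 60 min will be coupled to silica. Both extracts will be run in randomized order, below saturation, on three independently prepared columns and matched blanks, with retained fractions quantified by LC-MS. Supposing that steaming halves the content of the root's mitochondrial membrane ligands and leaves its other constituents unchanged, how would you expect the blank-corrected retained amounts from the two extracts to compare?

I'll start with what ends up on the silica, because the blank removes binding to the support but not binding to unwanted material from the heart. Could cytosolic proteins come through and capture other root constituents? If they did, they would add an unchanged signal to both extracts and pull the ratio towards one. For example, if they supplied a fifth of the raw extract's corrected signal, I'd get 0.6 instead of 0.5.

That much seems unlikely here. Soluble proteins stay in the supernatant at 9,000 × g, are diluted by washing, are separated again in Percoll and face two more washes. After sonication, the 100,000 × g spin leaves most remaining soluble protein behind once more. Even if each of these six separations carried over a generous tenth, freely soluble material would fall roughly a millionfold. Some proteins will cling to the membranes, but those traces would need exceptional binding capacity to rival the membranes themselves.

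I also wonder whether retention will track concentration. Near saturation, halving the ligands would barely change the amount bound, but these runs are below saturation, where binding is approximately proportional to input. The other constituents are unchanged, and randomizing the order keeps column ageing from favouring either extract.

So, loading equivalent amounts of root, I'd expect the steamed extract to give about half the blank-corrected retained amount of the raw extract. The three columns may differ in absolute retention because of membrane loading, but each should give a steamed-to-raw ratio near 0.5.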